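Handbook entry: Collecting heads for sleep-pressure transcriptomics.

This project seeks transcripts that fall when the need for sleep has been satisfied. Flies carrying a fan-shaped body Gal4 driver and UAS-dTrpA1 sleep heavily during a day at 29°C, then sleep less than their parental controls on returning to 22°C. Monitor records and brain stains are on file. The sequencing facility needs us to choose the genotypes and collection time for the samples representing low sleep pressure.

Validate the low-pressure label before collecting. Ventral nerve cord cells in the driver could cause the drop even if brain cells induce the sleep, and parental controls cannot show this.

1. Make experimental and parental genotypes with and without tsh-Gal80, which blocks cord expression. This is unsuitable if the target expresses tsh.
2. Image GFP in brain and cord at identical settings, because Gal80 must clear the cord and spare the target.
3. Run all groups together through baseline, 24 hours at 29°C and a full recovery day. Keep sex and lighting unchanged, since both affect sleep.
4. Calculate (experimental sleep − its baseline) − (control sleep − its baseline) for each phase. Test whether Gal80 changes each effect, as lost significance proves little.
5. If comparable induction remains without the drop, abandon the label, because the drop requires tsh-expressing cells. If both vanish, neither is attributable to the brain alone.
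6. If both remain, collect Gal80 flies and controls as the drop begins, treating homeostasis as provisional.

Evidence for such splits is limited, so test each driver.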